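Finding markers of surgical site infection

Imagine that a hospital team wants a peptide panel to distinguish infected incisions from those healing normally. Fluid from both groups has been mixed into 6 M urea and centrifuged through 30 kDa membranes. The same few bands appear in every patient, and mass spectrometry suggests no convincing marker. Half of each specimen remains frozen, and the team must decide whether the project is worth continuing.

That decision should wait for a second extraction. A marker can only be discovered if it gets through the membrane, and urea on its own delivers an impoverished selection of wound peptides. Two groups may look the same because the peptides that separate them were left behind. Recruiting more patients or buying more instrument time would not correct this.

Thaw one specimen and set up three tubes at 6 M urea. Supplement the first with the acid-labile surfactant RapiGest to 0.05% and the second with trifluoroacetic acid to 0.1%, leaving the third unchanged. Hold them at room temperature for 30 minutes and filter them identically. If either supplemented tube produces a busier silver-stained lane, the original screen was constrained by its preparation.

Rank the buffers by distinct peptides identified, then repeat the screen on both patient groups with the winner. Confirm any apparent presence or absence through independent preparations and repeat injections, since detection varies considerably between runs. Better extraction does not guarantee a marker, but it gives the project a fairer test.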